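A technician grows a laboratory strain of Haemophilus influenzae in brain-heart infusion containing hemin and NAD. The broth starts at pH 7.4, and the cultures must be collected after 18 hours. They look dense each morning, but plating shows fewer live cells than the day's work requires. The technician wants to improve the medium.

**Most people would first nudge the pH up a few tenths. Why go further?**

The cells acidify their broth and grow well from pH 9.0, which can leave about four times more alive at harvest.

**What should the technician compare?**

Adjust sterile broth to pH 7.5, 8.5 and 9.0 with NaOH, filter, supplement freshly, and inoculate equally. Do this on three days, since evidence across strains is thin.

**Which measurement decides?**

Choose the highest 18-hour CFU/ml, calculated as colonies × dilution factor ÷ ml plated. Turbidity also counts dead cells.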